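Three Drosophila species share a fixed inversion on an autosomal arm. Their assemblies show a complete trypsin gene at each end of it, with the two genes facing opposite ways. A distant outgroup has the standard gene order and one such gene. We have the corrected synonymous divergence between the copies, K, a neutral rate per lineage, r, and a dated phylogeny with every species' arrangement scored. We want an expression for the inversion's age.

Let the gene duplicate at time D and the segment invert at time I. Both copies accumulate substitutions, so K = 2rD, and K/(2r) estimates D.

Repair of staggered breaks duplicates and inverts together, giving I = D. But inversions also break between existing tandem copies, carrying one away reversed, giving I < D. Both histories allow a single-copy outgroup, and the second is too common to dismiss.

Hence, barring gene conversion, K/(2r) is an approximate maximum. Equality needs structural support, such as shared intergenic sequence and truncated genes. Here, place I between the three carriers' common ancestor and their split from the nearest noncarrier.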